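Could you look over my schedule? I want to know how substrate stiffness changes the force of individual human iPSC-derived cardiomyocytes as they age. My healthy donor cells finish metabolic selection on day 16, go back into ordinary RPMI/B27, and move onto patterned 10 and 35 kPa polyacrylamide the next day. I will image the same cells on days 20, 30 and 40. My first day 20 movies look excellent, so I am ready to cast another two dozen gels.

Each force trajectory reflects both the gel and weeks of feeding. Restoring glucose gives impressive day 20 cells that then tend to weaken and die sooner, especially on stiff gels, which could exaggerate your stiffness effect.

Skip glucose recovery. From selection through replating to day 40, use glucose-free RPMI 1640 with glutamine, insulin-containing B27 and 4 mM sodium DL-lactate, changed every two days. Even then, start with threefold excess cells, and more at 35 kPa.

Results differ between labs, so check force and retention in both media, at both stiffnesses, through day 40.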